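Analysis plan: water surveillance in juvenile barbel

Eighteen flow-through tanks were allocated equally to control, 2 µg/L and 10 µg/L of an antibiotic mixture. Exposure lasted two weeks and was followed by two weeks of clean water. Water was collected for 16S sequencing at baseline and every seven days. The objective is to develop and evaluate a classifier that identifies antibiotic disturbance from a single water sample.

Outcome labels will follow measured divergence, with exposure history recorded separately. Water may return to a control-like state within a week of washout despite persistent skin changes, and the lower dose may need two weeks to show. Labelling by history would thus mix normal profiles into the positive class.

One tank per arm will be reserved. In the remainder, each dose will be compared with same-day controls by PERMANOVA on Bray–Curtis dissimilarities at equal depth, permuting tanks. R² will be read against its chance mean of 1/9 for ten tanks. Excess divergence will require treated-to-control distances above both control-to-control and baseline distances.

Baselines and controls will be undisturbed. Day 14 will be examined first and labelled disturbed where divergence is confirmed. Low-dose day 7 will start as uncertain. Days 21 and 28 will be labelled "no detectable disturbance" unless excess divergence persists. Ambiguous sets will be excluded from training.

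Reserved tanks will test whether scores rise and subsequently fall. As the expected timings are weakly established and power is limited, control-like water will not be reported as recovery.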